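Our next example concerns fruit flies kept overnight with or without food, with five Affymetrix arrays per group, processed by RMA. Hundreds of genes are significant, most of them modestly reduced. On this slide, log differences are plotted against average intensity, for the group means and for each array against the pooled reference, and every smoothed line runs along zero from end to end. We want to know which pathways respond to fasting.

Now, when would you distrust a list like this? You would distrust it when RMA has left an intensity-dependent skew, as it can when most changes go one way. These lines would then bend, carrying unchanged genes into significance, and we would straighten them with lowess fits to a rank-invariant gene set.

But look at the slide. The lines are already flat, for the groups and for the individual arrays. Further normalization has practically nothing to remove. So we keep the RMA values, accept our FDR-controlled list, and move on to pathway enrichment.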